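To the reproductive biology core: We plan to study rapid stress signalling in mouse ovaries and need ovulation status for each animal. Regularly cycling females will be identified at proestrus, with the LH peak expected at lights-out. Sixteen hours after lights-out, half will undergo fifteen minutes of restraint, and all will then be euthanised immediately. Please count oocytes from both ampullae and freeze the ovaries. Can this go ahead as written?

Thank you for the details. We check the order of events whenever stress is paired with a single ampullary count, because a response can pass unseen during a long wait. Stress on proestrus apparently brings ovulation forward in some mice, leaving time for the oocytes to move down the oviduct and produce a false negative.

That requires the stress to precede ovulation. Your restraint starts hours after the overnight ovulation and cannot alter when it happened, and collection follows at once. We will use our standard ampullary count and send the numbers with the frozen ovaries.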